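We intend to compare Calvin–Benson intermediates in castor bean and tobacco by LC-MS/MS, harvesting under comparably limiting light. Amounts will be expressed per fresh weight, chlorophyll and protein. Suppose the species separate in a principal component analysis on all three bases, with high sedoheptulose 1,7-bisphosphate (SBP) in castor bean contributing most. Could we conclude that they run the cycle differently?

Best answer: People will ask about differences in leaf composition, but agreement across three normalisations largely answers them. Notice instead how much rests on one bulk measurement being attributed to one process. If something else feeds that measurement, the process gets more than its due. Phosphate uptake across mouse intestine is an example: call it all passive leakage, and you overstate leakiness by whatever the carrier proteins moved.

You are calling all the SBP signal photosynthetic. In maize, and in castor bean's relative cassava, a large portion stays unlabelled in ¹³CO₂. An inactive pool or an analytically identical compound could explain it, and calibration catches neither. I can't say that castor bean does this, but if so, your species could separate without any difference in their cycles.

First repeat the analysis without SBP. A separation that persists supports your interpretation. If it vanishes, withhold the claim until you have followed ¹³CO₂ labelling for an hour at growth light and temperature. Most intermediates should reach at least 75–80% enrichment. If SBP joins them, keep its total. If it stalls while its product labels strongly, estimate the active amount from the fraction that labels, and show both analyses.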